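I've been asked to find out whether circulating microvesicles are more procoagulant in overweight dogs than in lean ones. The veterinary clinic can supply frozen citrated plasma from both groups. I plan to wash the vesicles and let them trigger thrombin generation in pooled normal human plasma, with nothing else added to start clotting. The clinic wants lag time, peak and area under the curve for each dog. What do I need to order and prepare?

Most people would start by leaving out corn trypsin inhibitor (CTI) and hoping that gives enough signal. With vesicles from healthy humans, it isn't enough. The pool's tissue factor pathway inhibitor (TFPI) damps the trigger, most curves are unfinished at 90 minutes, and lags over about 20 minutes repeat poorly. If the dogs behave similarly, I would have missing areas and inflated peaks, and removing the weak animals would skew the comparison.

So I will try blocking TFPI as well as omitting CTI. I need both, as blockade in CTI-containing plasma still leaves curves incomplete.

I'll collect the human pool in tubes that cause little contact activation, such as Monovette 0.106 M citrate. I'll order inhibitory anti-human TFPI antibody, since the inhibitor I'm targeting is in the pool. One against the C-terminus works at 100 µg/mL, incubated with the plasma for 15 minutes at 37°C. Phospholipid stays off the order because it narrows or wipes out group differences.

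Each sample well gets 70 µL treated plasma, 10 µL washed vesicles concentrated tenfold from dog plasma, and 20 µL Tris-buffered saline with 0.5% albumin. I'll warm the plate for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes. The calibrators get identically treated plasma.

Is this sure to work? I can rely on the approach for vesicles from frozen plasma of healthy people and pancreatic cancer patients. Its performance with dog vesicles isn't established, so here it is only worth a try. My first plate will put the weakest dog sample next to a vesicle-free blank in antibody-treated plasma. If that sample finishes and the blank is flat, I'll commit the remaining aliquots.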